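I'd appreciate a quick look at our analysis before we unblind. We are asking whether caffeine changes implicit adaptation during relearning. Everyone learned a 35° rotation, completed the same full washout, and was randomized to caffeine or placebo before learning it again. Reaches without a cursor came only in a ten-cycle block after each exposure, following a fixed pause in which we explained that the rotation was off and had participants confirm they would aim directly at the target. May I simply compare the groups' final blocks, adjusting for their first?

You may. I looked first at where your no-cursor reaches fall. When they are sprinkled among learning trials, people must keep turning their strategy off and on, and any aiming that slips through can make the condition with more aiming look more adapted. Yours come in a separate block after one clear, confirmed instruction, so that repeated switching never occurs. This is a standard aftereffect measurement.

1. Express hand angles relative to each participant's baseline, with positive values in the direction of adaptation.
2. Average the same cycles of each aftereffect block for everyone, and settle exclusions while still blinded.
3. Regress the second aftereffect on treatment group and the first aftereffect.
4. Report the group coefficient in degrees, with a confidence interval and a two-sided test.

Washout feedback can lower later adaptation, but both arms received the same amount, so placebo already supplies the comparison you need. No additional group or task is required. State the result as caffeine's effect on the aftereffect at the end of relearning, since these blocks do not measure early learning speed.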